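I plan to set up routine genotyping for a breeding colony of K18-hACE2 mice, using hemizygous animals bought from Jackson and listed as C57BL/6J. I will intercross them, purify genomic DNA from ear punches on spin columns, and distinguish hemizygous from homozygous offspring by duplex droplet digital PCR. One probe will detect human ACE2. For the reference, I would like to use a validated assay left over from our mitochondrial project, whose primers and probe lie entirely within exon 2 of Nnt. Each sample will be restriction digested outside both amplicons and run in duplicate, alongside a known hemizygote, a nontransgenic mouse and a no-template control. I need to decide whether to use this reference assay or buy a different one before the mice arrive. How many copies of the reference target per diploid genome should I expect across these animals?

Could the reference count differ among these mice? C57BL/6J carries a deletion within Nnt, but K18-hACE2 was founded on a mixed background, so the listing alone does not tell me which alleles my animals have. If the amplicon lay inside the deletion, an intercross could give zero, one or two copies and spoil my calls. However, my primers and probe lie entirely in exon 2, which is present in both the intact and deleted alleles. Every combination gives the same count, whether or not the mouse makes functional protein.

Nnt is also a nuclear gene on chromosome 13, so its dosage does not follow sex, mitochondrial content or the transgene array on chromosome 2. That array contains several copies of human ACE2, so I will call homozygotes by a doubling of the ACE2 to Nnt ratio relative to the known hemizygote digested alongside them.

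I expect two reference copies per diploid genome in every animal, and I will use the assay I already have.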